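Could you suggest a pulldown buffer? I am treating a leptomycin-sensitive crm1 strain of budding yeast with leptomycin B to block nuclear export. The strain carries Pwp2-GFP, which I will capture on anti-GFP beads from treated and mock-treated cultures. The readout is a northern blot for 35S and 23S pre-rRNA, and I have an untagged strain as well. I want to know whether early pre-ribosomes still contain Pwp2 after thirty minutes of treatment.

Most people would start with the standard pre-ribosome buffer of Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100, and that is the right choice here.

That buffer causes trouble when the association being measured is between Crm1 and a pre-ribosome. It can leave every pre-rRNA at background, which is why Crm1 pulldowns call for phosphate and NaCl with EDTA, fluoride, vanadate and NP-40. In your experiment, Crm1 is only the drug target. Your bait is Pwp2, an ordinary assembly factor, and nothing you measure requires Crm1 to stay bound.

Prepare cold extracts in the standard buffer with protease and RNase inhibitors. Save an input sample, bind equal A260 amounts to the beads, and wash in the same buffer. Check Pwp2 recovery on one fifth of the beads and extract RNA from the remainder.

The mock sample should enrich 35S and 23S over the untagged control, without 20S, 27S or 25S. Compare treatments relative to both recovered bait and input RNA, since blocking export can change precursor levels.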